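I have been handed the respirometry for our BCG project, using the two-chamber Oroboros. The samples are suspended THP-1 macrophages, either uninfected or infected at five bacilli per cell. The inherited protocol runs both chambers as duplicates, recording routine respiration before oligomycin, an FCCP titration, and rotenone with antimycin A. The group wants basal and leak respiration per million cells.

I should titrate FCCP into only one chamber and give its partner matching solvent additions. In heavily infected macrophages, uncoupling before the inhibitors can leave residual oxygen flux above routine flux, so my duplicates could both yield negative answers.

For every sample, I will take the solvent chamber's lowest per-cell flux after rotenone/antimycin A. Routine flux minus that value gives basal respiration, and oligomycin flux minus it gives leak. I have no direct evidence for this instrument, so I will first check whether the two chambers' residual fluxes actually differ.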